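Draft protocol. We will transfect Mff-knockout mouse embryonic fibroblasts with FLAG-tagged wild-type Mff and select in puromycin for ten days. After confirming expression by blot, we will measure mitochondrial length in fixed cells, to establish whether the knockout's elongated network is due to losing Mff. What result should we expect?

Comments. Appearance is the evidence of rescue here. That misleads when a conclusion concerns some further function, whose extra requirements can fail unseen. Stably expressed Mff is a candidate: it can divide mitochondria without restoring IFN-β induction, probably because it becomes excessively phosphorylated at serine 146.

Your protein may well be phosphorylated too. However, that form favours fission, and fission is all you are asking about. If losing Mff caused the elongation, expect shorter mitochondria. Go ahead as drafted.

1. Select the Mff line alongside an empty-vector knockout.
2. Confirm expression by blot.
3. Compare mitochondrial length in both lines with that in parental cells.
4. Report a return towards parental length as rescue of fission.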